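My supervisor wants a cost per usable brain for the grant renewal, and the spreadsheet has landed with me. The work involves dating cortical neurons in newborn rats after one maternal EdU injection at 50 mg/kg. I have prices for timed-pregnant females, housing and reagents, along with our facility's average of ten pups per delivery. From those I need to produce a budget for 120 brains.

Everything hinges on pups per treated mother, and ten may be optimistic. EdU can cut rat litter size once a single dose exceeds roughly 25 mg/kg. If half were lost, purely as a scenario, my animal cost per brain would double. Before budgeting for extra females, I will propose 25 mg/kg, with 10 mg/kg as a fallback, because both label neurons well and have little effect on births. I will divide cost per dam by ten provisionally, then substitute our first treated average, including failed litters, since the evidence for that threshold is thin.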